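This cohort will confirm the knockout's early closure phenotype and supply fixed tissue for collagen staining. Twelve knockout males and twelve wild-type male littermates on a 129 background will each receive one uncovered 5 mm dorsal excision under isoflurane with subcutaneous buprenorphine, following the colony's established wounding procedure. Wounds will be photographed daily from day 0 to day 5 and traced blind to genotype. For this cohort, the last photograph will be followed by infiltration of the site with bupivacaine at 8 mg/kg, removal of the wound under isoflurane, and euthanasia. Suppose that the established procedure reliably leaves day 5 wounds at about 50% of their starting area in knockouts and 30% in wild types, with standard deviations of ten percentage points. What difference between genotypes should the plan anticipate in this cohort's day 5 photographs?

The established procedure leaves knockouts with about 50% of their wound area and wild types with 30%, so the knockouts close more slowly over these first days. I can carry that gap forward provided this cohort is treated the same way up to the moment of measurement.

The addition is bupivacaine. A local anesthetic can affect inflammation and repair, and injecting fluid can swell a wound margin and change its outline. Here, though, infiltration follows the last photograph, so neither effect can reach the images. The injection could matter to the appearance of the fixed tissue by spreading it slightly, but both genotypes receive it, and minutes are too short for appreciable collagen deposition or breakdown.

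Does anything earlier give me reason to expect a different gap? Uncovered mouse wounds close largely by contraction, which limits what area can tell me about new epithelium, but the earlier figures come from the same kind of wound. Isoflurane and buprenorphine likewise belong to the colony's established procedure, so their effects are already included. Male littermates keep sex and background matched, expressing each wound relative to day 0 allows for small differences in the excision, and blind tracing keeps the expected result from guiding the outline.

That leaves sampling variation. With one wound per mouse, I have twelve independent measurements in each group. A standard deviation of ten points gives a standard error for the difference of ten times the square root of two twelfths, or about 4.1 points. If the established figures hold, roughly 95% of such cohorts would show a gap between 12 and 28 points. The expected difference is nearly five standard errors from zero, so this cohort is very unlikely to miss it.

I would go ahead unchanged and anticipate day 5 wounds at about 50% of starting area in knockouts and 30% in wild types, leaving the knockouts about 20 percentage points more open. I am very confident of the direction, while allowing several points either way in its size.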